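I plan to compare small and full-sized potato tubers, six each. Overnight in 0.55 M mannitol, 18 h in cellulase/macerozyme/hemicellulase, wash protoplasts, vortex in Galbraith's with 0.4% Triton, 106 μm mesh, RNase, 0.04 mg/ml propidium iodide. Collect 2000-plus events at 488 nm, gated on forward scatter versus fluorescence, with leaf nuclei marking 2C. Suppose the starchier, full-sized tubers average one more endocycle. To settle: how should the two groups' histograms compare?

An endocycle doubles nuclear DNA, and propidium iodide after RNase reports DNA roughly in proportion, so I should get a ladder of peaks at 2C, 4C, 8C, 16C and perhaps beyond.

I do wonder whether starch, debris or clumps could pose as high-ploidy nuclei, especially in the starchier group. To fake a whole extra cycle, they would have to make up a large share of gated events and fall at successive doublings. Starch scatters strongly but binds little dye, so my gate should exclude most of it, and washing the protoplasts reduces debris beforehand. Remaining debris should form a smear. Clumps would also produce intermediate peaks at 6C and 12C, which I can look for alongside pulse width. I'd expect some background, but far too little to manufacture the shift.

Could I lose the biggest cells? Starch-laden protoplasts are fragile, and breakage during washing could trim the upper classes. Erasing a full cycle would take severe, selective loss, though, and plasmolysis and gentle handling work against that. The 106 μm mesh comes after lysis and is much wider than the nuclei. At worst, I'd expect a somewhat understated difference.

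So both groups should show peaks at essentially the same positions, evenly spaced on a log axis, with the full-sized tubers having more of their nuclei in the higher peaks. If small tubers are dominated by 4C and 8C, for example, full-sized ones should be dominated by about 8C and 16C, with less 2C and perhaps a new top peak. I'll score 2C as zero cycles, 4C as one, 8C as two and so on, then take the weighted mean for each tuber. The groups should differ by about one, corresponding to a doubling of geometric mean DNA content, and 2,000 gated nuclei per tuber is enough to show it.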